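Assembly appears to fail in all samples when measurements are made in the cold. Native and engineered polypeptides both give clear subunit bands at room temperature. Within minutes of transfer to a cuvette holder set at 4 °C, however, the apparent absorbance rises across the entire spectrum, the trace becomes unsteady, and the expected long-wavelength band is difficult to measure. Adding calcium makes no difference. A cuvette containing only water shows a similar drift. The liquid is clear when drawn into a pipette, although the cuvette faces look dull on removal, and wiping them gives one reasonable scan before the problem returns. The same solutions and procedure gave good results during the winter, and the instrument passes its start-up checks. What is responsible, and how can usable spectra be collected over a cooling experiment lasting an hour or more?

Moisture is condensing on the outside of the cold cuvette and scattering the beam. The dull faces, drifting water blank and recovery after wiping all point to this. Winter indoor air was probably dry enough to keep the dew point below 4 °C, so there is no evidence that assembly has failed.

1. Purge the sample compartment with dry nitrogen or dry, oil-free air, starting at about 2 to 5 L/min. Begin 10 to 15 minutes before cooling, direct the gas across both optical faces, and maintain it throughout. Ventilate the room if using nitrogen.
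2. Dry the holder, insert a dry, stoppered cuvette at room temperature, and cool with the lid closed. Prechilled cuvettes need wiping and immediate transfer.
3. Run water for the full duration first. A flat, steady baseline confirms the fix and provides a cold blank.
4. Monitor a wavelength where the sample does not absorb, such as 950 nm for typical bacteriochlorophyll a complexes, to catch returning fog. Repeat affected scans, since subtraction is unreliable.

Without purge gas, seal gaps around the compartment and add fresh silica gel several hours beforehand. Failing that, keep the sample in an external cold bath and wipe it before each quick scan, or work a few degrees above the dew point, accepting that weak complexes may assemble less completely.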